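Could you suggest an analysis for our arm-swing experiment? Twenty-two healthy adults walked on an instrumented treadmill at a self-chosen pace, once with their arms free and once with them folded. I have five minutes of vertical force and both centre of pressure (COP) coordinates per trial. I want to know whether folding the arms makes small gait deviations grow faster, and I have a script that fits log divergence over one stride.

Change the script's fitting window first. In healthy treadmill walking, the rapid rise lasts about 0.5–0.75 stride for vertical force, 1.5–2 strides for mediolateral COP and longer for anteroposterior COP. Your fit would include plateau in the first and miss part of the rise in the others. Waveform period does not predict these durations, and they are only visual estimates, so inspect your own curves.

Take 150 unfiltered strides per trial, spline-resampled to 200 points per stride. Embed each signal using its first mutual information minimum as the delay and false nearest neighbours for the dimension. Compute y(t), the mean natural log separation of nearest neighbours from different cycles, until it levels off.

With R = max(y) − y(0), fit between the first crossings of y(0) + 0.1R and y(0) + 0.9R. The slope is your exponent per stride. Overlay the fits, since the rule fails if a slow climb supplies most of R, and vary the thresholds and curve length. Test speed as a covariate, and keep your one-stride values for comparison with published work.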